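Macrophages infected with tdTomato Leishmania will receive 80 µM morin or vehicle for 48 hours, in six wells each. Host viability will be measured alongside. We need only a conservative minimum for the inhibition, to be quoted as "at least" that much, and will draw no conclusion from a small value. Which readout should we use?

Comments: The treatment can raise the background in the reporter's channel, probably through its own fluorescence, and such light gets counted as target. At tens of micromolar, flavonol aglycones can thus mimic surviving parasites, which is why their IC50s require stained counts.

That may well happen here. However, added light can only lower the apparent inhibition, so your "at least" statement remains true. Ordinary plate fluorescence will serve.

1. Wash all wells alike and read red fluorescence at one gain.
2. Subtract the usual background of untreated, uninfected macrophages.
3. Calculate inhibition as 100 × (1 − treated signal/vehicle signal).
4. Report its lower confidence limit as your minimum, beside the viability result.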